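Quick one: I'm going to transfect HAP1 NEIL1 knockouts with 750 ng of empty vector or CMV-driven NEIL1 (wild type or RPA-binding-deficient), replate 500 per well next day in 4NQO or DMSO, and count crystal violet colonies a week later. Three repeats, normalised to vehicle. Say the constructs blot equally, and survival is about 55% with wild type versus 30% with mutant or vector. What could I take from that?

Let's walk through what the cells meet. Transfection reagent, plasmid DNA and trypsin all stress them, but every arm gets those, and vehicle normalisation accounts for baseline plating losses and DMSO. Crystal violet arrives after survival is decided. The 4NQO causes oxidative damage as well as bulky adducts, so protection by NEIL1 is plausible, though we aren't measuring one repair pathway.

The CMV promoter probably gives excess NEIL1. Could that fake the result? It would have to nearly double drug-specific survival, yet equally abundant mutant does nothing. General protein burden therefore fits poorly. Excess could alter the size of the rescue, but would tend to mask a partial binding defect.

The plasmid also dilutes out as colonies grow. However, expression should be strong when 4NQO first hits, and untransfected cells would mainly shrink the gap.

So we can take the result at face value: wild-type NEIL1 improves 4NQO survival by about 25 percentage points, while the mutant gives no detectable rescue despite equal expression. That supports a role for the RPA-binding region in protection. Attributing it specifically to RPA depends on the mutant retaining its other functions, and calling it full rescue would need parental HAP1 alongside.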